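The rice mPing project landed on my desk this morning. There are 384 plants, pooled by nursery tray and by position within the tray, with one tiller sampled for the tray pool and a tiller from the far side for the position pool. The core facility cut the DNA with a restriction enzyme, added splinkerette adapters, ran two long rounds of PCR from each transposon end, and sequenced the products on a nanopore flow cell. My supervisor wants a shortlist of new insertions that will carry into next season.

The restriction digest stands out, because it gives each junction a fixed fragment with its own length and composition. After that much PCR, the two sides of one insertion could have wildly different yields, and one might be missing. If I insisted on both sides, or on a normal-looking count, I would mostly be selecting fragments that amplify easily.

But a fragment that struggles in its tray pool should struggle similarly in its position pool. Those pools came from different tillers, so finding it in both argues against a somatic event.

I'll verify the mPing bases past the primer, put both ends on one coordinate, and total them. Next I'll scale by mean pool total over each pool's total and set a low floor using unrelated pools. Anything above it in exactly one tray and one position makes the shortlist, even with one end and unequal counts. Single-axis sites are probably somatic.

I don't know this protocol's end bias, so I'll measure it among shortlisted sites. Next season's genotyping must include faint and one-ended ones.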